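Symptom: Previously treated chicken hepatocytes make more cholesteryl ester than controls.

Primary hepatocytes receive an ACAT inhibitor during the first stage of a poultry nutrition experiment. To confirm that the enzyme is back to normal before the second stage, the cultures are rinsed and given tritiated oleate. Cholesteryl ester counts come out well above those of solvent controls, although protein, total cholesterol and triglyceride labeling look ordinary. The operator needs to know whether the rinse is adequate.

Likely cause: Unused cholesterol has pooled around the inhibited enzyme and is now being esterified. Even partly recovered ACAT can give high counts this way. The pool is local, so normal total cholesterol does not exclude it, and none of those three measurements can correct for it.

Remedy: Test the rinse with the cholesterol supply held constant.

1. Collect treated and control wells before and after rinsing. Lyse each in 75 µL of 50 mM Tris, 1 mM EDTA, 1 M KCl and 2.5% CHAPS with protease inhibitors.
2. Vortex 10 µL with 100 µL of micelles (11.1 mM phosphatidylcholine, 1.8 mM cholesterol, 9.3 mM taurocholate). Leave on ice for five minutes.
3. Shake with about 10 nmol albumin-bound radiolabeled oleoyl-CoA for exactly ten minutes at 37°C.
4. Extract with chloroform:methanol (2:1), isolate cholesteryl ester by TLC, and compare blank-subtracted counts per mg protein with time-matched controls.

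Verification: An adequate rinse gives values near 100%. The overshoot is known from mammalian lines, so run both assays together to confirm it in bird cells. Unrinsed samples must show dose-dependent inhibition, since dilution could otherwise pass for recovery.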